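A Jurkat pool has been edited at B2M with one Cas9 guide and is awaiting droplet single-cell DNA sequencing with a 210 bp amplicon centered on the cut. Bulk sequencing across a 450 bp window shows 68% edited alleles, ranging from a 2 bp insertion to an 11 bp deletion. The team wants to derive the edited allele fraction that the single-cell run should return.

An allele is counted when its droplet yields enough reads to call it. In short amplicons, deletions exceeding roughly 40 bp can fail that test despite intact primer sites. If a fraction E of alleles is edited, and a share L of those is missed and scored as unedited, the reported fraction is E − E × L.

Here the largest deletion removes 11 bp and leaves 199 bp, an ordinary panel length. L is therefore zero, and the expression reduces to E. The team should use the bulk figure directly and expect about 68%.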